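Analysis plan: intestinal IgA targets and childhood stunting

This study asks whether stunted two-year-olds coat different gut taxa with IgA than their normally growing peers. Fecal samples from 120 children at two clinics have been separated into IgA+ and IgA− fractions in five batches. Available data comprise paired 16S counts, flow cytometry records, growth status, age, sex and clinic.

The conventional analysis would rarefy all libraries equally and compare IgA indices by growth status. However, the index can retain a dependence on how unevenly a child's fractions were originally sequenced, which could imitate or conceal an association with stunting.

We will therefore derive rel_depth = log2(IgA+ reads / IgA− reads) before rarefaction and inspect it against growth status, batch and cytometry yields. After rarefaction, taxa absent from at least 75% of any batch will be excluded. The outcome will be −(log pos − log neg) / (log pos + log neg), computed on relative abundances plus a pseudocount.

Because the magnitude of this dependence is uncertain, PERMANOVA on Euclidean distances will assess rel_depth and batch, then stunting under within-batch permutation. The primary per-taxon model will be:

index ~ stunting + rel_depth + batch + clinic + age + sex

Associations passing a 5% false discovery rate will be bootstrapped, checked for agreement across batches and plotted against rel_depth within groups. Estimates omitting rel_depth will be published alongside. Poor overlap in rel_depth between groups will prompt resequencing or a statement that the result is confounded.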